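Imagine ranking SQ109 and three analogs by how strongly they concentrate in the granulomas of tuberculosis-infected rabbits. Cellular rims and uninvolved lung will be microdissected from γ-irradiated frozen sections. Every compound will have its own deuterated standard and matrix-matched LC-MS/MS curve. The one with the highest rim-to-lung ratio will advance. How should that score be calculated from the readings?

Let each reading be L = H/F, where H is the matching homogenate concentration and F is the fold shortfall, which standards added at extraction miss. Then

H(lesion)/H(lung) = [L(rim)/L(lung)] × [F(lesion)/F(lung)].

For SQ109, even carefully handled, the last bracket is roughly 10/2.5, so the raw score is about fourfold low. The analogs' factors cannot be assumed to match, and differences could reorder the ranking. Estimate F = H/L for every compound and tissue from anatomically matched, unirradiated homogenates of the same rabbits, and rank on the corrected ratios.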